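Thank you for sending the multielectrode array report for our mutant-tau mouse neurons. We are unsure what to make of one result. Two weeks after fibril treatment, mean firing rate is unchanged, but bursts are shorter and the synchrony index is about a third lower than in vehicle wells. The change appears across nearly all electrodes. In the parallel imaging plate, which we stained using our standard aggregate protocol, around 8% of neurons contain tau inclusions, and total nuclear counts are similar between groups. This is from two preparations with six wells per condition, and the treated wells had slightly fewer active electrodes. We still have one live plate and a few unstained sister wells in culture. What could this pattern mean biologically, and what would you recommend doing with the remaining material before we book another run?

Our best guess is weakened excitatory coupling, leaving neurons active but less coordinated. Your 8% may undercount affected cells if your protocol extracts soluble tau, which can hide widespread early phospho-tau in seeded P301S transgenic neurons. This varies between systems and may not explain the bursting. A few inclusion-bearing cells could also disturb the whole network. With two preparations, this remains provisional.

1. Reanalyse first, using matched electrode numbers and a rate-independent synchrony measure, because fewer active electrodes can lower the index. Check each preparation separately.
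2. Record the live plate again now and in a week, at the same interval after feeding, to distinguish progression from delayed maturation.
3. Fix treated and vehicle sister wells without extraction, then check AT8 for diffuse or punctate signal above vehicle. If both are bright, as viral tau can cause, use MC1. Include NeuN, since nuclear counts can hide neuronal loss, and stain others for synapsin, PSD-95 and MAP2.

If the effect holds, book another run with pretreatment baselines, tau monomer and fibril-treated wild-type controls.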